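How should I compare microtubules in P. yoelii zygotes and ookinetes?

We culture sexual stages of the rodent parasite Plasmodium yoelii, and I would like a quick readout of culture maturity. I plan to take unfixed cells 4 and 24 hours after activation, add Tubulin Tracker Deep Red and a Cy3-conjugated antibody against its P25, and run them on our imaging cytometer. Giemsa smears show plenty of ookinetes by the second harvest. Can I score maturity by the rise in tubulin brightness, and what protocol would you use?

Best answer: Split your 24-hour sample and briefly permeabilize one half before adding dye. In P. berghei, this probe enters 4-hour zygotes but leaves intact ookinetes nearly dark, despite their roughly 60 subpellicular microtubules. If your species behaves similarly, your best cultures could score worst. The evidence is qualitative and labs report mixed results, so the split is your test of whether it applies to P. yoelii.

1. Make enriched PBS by adding 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA to PBS.
2. Break up clumps through a 26-gauge needle, then set aside the untreated half.
3. Give the other half 250 µg/mL L-α-lysophosphatidylcholine in enriched PBS for 2 minutes, and wash in enriched PBS. The 4-hour cells should not need this, but verify that in your species.
4. Stain everything with Tubulin Tracker at 1:2000 and your antibody in enriched PBS for 45 minutes at room temperature.
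5. Resuspend in calcium- and magnesium-free Dulbecco's PBS, pass through 40 µm mesh and acquire.
6. Gate on P25, then circularity and aspect ratio, never on tubulin. Round positive cells may be unfertilized females or arrested zygotes.

Look for peripheral signal that appears in treated ookinetes and is absent from untreated ones. Only some are likely to label, so report the fraction. If very few do, vary the concentration and exposure, keeping the mildest treatment that gives signal without distorting the cells. Do not assume they remain viable or motile.

For maturity, use shape, supported by whether labeled cells have a focus or a peripheral array. Brightness depends partly on dye entry and cannot tell you which stage has more polymer. Before calling any dark ookinete defective, examine the culture by fixed-cell immunofluorescence or electron microscopy.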